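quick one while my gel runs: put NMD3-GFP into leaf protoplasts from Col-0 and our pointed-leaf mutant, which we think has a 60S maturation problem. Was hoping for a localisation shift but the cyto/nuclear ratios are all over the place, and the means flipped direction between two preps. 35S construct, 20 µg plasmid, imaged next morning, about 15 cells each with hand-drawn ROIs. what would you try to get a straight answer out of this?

My best bet is variable overexpression swamping NMD3's binding sites and export machinery. Try 2, 5 and 10 µg plasmid, made up to 20 with empty vector, and image at 6 to 10 hours. Use the lowest workable dose.

Cotransfect a red nuclear marker for automatic masks, exclude chloroplasts and vacuole, and score about 50 cells per genotype blind in three side-by-side preps, treating prep as your replicate. Include leptomycin B to show you can detect a nuclear shift.

First, though, plot your existing ratios against GFP brightness. A trend points to expression, while scatter alone suggests ROIs or cell health.

If it still flips, cross a native-promoter line into the mutant and image root tips. NMD3 may already be mostly cytosolic in Col-0, which can hide cytoplasmic retention because free and bound protein look alike. If so, score cytosolic gain of normally nucleolar YFP-NOG1-1 for a block around RPL24C release, or try eIF6 for later steps. Confirm any retention in cytosolic 60S gradient fractions.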